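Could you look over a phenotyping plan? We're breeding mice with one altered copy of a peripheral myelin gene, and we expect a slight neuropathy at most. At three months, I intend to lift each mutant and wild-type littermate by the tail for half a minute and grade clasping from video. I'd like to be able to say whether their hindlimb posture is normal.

Keep the camera running for six minutes before you call it normal. In ten-week-old C57BL/6J mice heterozygous for an L-MPZ mutation, the legs tend to stay apart for the first couple of minutes and then drift together, while most wild types remain spread. Half a minute would probably pass those mildly neuropathic animals. Your line may have a different schedule, but look for the same pattern.

Get the duration approved, suspend continuously, and take down any distressed mouse. With genotypes hidden and landmarks and frames chosen beforehand, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. Compare the groups in each window, treating the later one as primary.

Back up a late difference with motor nerve conduction and three five-minute rotarod trials at 20 rpm. Deficits would point toward a motor cause, although more passive hanging could still contribute.

The longer test isn't proven superior head to head, so grade clasping and angle in your first 30 seconds as well. If either clearly separates the genotypes, use it in future. If only later footage does, stay with six minutes.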